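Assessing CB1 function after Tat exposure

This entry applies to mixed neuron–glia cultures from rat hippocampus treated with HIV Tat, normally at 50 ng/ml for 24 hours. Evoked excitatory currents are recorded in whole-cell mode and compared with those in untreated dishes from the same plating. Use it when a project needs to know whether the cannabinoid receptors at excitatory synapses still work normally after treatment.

Most people reach first for WIN55,212-2 (WIN) and stop if its curve is normal. In this preparation, that misses a real deficit caused by at least one form of Tat: WIN's EC50 and maximum hold steady, but 2-AG loses about fourfold in potency and THC becomes largely ineffective. Steps 1 and 2 matter most.

1. Run 2-AG curves in treated and control dishes at 0.5 Hz. Cover both sides of the expected EC50 values, roughly 0.4 µM in controls and 1.6 µM after Tat. High concentrations still inhibit strongly, so a lone saturating dose can look normal.

2. Test 0.1–1 µM THC in both groups at 0.1 Hz. This partial agonist shows the deficit clearly. Do not substitute another high-efficacy agonist, since it is unknown whether those share WIN's blind spot.

3. Check whether WIN misleads in your hands, because labs have not all found the same thing. Record sister cultures, all at 0.1 Hz, with 1 µM THC and with WIN and 2-AG at concentrations that give half-maximal inhibition in controls. Begin near 8 nM and 0.4 µM, respectively.

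4. Read the three responses together. If WIN is normal and either of the others is reduced, confirm with full curves and stop using WIN by itself. If all are normal or all are reduced, WIN is giving a fair account.

5. If only 2-AG is reduced, give both groups the monoacylglycerol lipase inhibitor JZL184 at 1 µM for 24 hours, then retest with 0.2 µM 2-AG. Losing the deficit points to faster breakdown. Keeping it, as happens with Tat, counts against breakdown by this enzyme.

6. Describe a confirmed deficit as reduced function, because these tests do not show what changed at the molecular level. Enter CB1 as intact in the project record only when 2-AG and THC responses also match controls.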